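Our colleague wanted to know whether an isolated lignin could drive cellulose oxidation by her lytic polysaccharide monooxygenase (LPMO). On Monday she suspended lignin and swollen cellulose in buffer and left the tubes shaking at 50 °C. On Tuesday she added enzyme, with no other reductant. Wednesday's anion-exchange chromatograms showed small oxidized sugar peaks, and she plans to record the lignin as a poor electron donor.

That verdict should wait for a repeat in which lignin, cellulose and enzyme go in together. Soluble phenolics appear to carry the electrons, so soaking sounds helpful. Yet a warm day with cellulose before the enzyme arrives can lower the yield even when nothing is removed. The reason is unresolved.

She should keep the lignin dry until the enzyme is ready, and skip any washing, since soaked, washed solid may support only traces of activity. In one session, she should combine 10 mg/mL lignin, 2% w/v phosphoric acid swollen cellulose and 25 mg enzyme per gram of cellulose. She can then shake for 24 hours at pH 5 and 50 °C, alongside no-enzyme and no-donor blanks and a 1 mM ascorbate reference, which should give more product.

The timing evidence is thin and laboratories disagree, so she should run both schedules in replicate, with equal time after enzyme addition. Her original schedule is acceptable only if its blank-corrected oxidized peak area, divided by the fresh mixture's, is near or above one.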